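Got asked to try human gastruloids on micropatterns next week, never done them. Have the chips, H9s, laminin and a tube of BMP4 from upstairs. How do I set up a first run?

I'd run the standard 50 ng/ml BMP4 for 48 hours, with one untreated chip as a control. First check that your laminin is 521, and ask upstairs for the BMP4's concentration, age and thaw history.

Assuming uncoated CYTOO-style chips:

- Coat pattern side up with 10 µg/ml laminin-521 in PBS with calcium and magnesium for two hours at 37°C. Wash by repeated dilution, never letting the chip dry.
- Dissociate undifferentiated H9s at 70% confluence to single cells with Accutase. Seed about one million per chip in a 35 mm dish, in 2 ml mTeSR1 with 10 µM Y-27632.
- After two hours, rinse gently and switch to medium without Y-27632.
- Add BMP4 once the patterns are confluent, between a few hours later and next morning, and refresh at 24 hours.
- Fix in 4% PFA for 20 minutes, stain, and image the 500 to 1000 µm colonies.

Expect a SOX2 centre, then Brachyury and SOX17 rings, and CDX2 at the edge. The control should stay SOX2 positive.

Even seeding matters most, so slide the dish back and forth without swirling. Differentiation right to the centre usually means sparse colonies, while none suggests inactive BMP4. If cells grow between patterns, use less laminin and wash more. With only mouse laminin-111, I'd borrow 521 or try diluted Matrigel.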